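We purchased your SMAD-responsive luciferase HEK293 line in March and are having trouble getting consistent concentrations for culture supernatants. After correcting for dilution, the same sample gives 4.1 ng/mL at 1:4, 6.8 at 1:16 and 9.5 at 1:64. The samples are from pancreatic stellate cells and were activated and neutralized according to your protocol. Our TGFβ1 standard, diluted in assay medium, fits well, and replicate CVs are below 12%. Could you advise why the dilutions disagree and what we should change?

The most likely cause is matrix inhibition, which fades with dilution, so 9.5 ng/mL is your closest estimate but may still be low. Salt or residual pH imbalance from activation is the first suspect, followed by inhibitors in the spent medium.

Please check that neutralized samples are at pH 7.2 to 7.6, and prepare standards in identically activated unconditioned medium, keeping its proportion equal across wells. Run twofold sample dilutions from 1:16 to 1:512, with and without a mid-range TGFβ1 spike. Report values where consecutive dilutions agree within 20% and recovery is 80 to 120%.

Poor recovery confirms interference. Also exclude readings near the curve's plateau, since saturation can produce the same trend. If the signal runs out before dilutions agree, measure total TGFβ1 by ELISA.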